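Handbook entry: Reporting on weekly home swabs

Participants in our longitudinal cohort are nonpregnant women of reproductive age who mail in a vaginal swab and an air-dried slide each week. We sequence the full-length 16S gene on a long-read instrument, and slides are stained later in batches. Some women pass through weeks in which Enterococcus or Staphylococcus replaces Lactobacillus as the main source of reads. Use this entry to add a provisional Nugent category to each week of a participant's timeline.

Sequencing reports proportions, whatever the read length, while a Nugent score depends on cells per microscope field. A collapse in the Lactobacillus fraction therefore does not always bring a higher score.

1. Convert taxon names to those used by VALENCIA, merging species where the reference uses a genus. Unmatched long-read names would distort the comparison.

2. Compare each week's proportions p with every reference centroid q, using θ = Σpq / (Σp² + Σq² − Σpq). Choose the largest, and review low or nearly equal values. Fixed centroids keep labels stable as new weeks arrive. Without them, label provisionally by dominant taxon.

3. Retain all five IV-C labels: mixed C0 with some Prevotella, Streptococcus C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4. Pooling them yields mixed scores and hides their differences.

4. **Enter 0–3 for C2 and C4 weeks.** This step changes the report most. Awarding four points for missing lactobacilli and none for cocci would put an intermediate episode on the timeline, yet such smears most often score low. A few rods per field could explain this, but the cause is untested.

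5. Enter low for Lactobacillus-dominated weeks and high for weeks rich in Gardnerella or BVAB1, because the scale counts those shapes. Mark other IV-C weeks uncertain.

6. Once slides are read blind, tabulate scores by subtype. Count both women and swabs, since one participant may supply most examples of a rare subtype. The expectations rest on limited evidence from nonpregnant US women and need local checking.

7. Revisit disagreeing slides and tally rods and cocci separately before blaming either assay. Some C2 and C4 smears do score higher.

8. Treat pH as secondary, because somewhat under half of C2 and C4 samples are at or below 4.5.

9. State our boundaries of 0–3, 4–6 and 7–10, since some laboratories count 7 as intermediate. Print the subtype too, because a low score establishes neither Lactobacillus dominance nor health.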